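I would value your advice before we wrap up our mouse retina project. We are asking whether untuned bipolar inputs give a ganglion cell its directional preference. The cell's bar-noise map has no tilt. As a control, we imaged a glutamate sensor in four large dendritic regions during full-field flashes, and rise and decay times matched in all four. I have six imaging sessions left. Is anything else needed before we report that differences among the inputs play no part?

That report would mistake matching kinetics for matching inputs. Full-field flashes do not measure receptive field shape, and the ganglion cell's map blends overlapping fields. Both can miss gradients in size, orientation or surround, which in principle yield nearly as much selectivity as timing does. Support for this is computational so far, so use your sessions to test it directly.

1. Shrink your regions to single terminals, since pooling exaggerates width.
2. Present 20 µm binary bar noise perpendicular to the preferred axis and at additional angles. Continue until split-half maps agree.
3. Extract each terminal's kinetics, center width, long axis, and surround strength, extent and delay. Regress each on position along the preferred axis, grouping by cell and mouse.
4. Sum the fitted terminals and predict held-out moving bar responses at several speeds. Score selectivity as ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from the preferred direction.
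5. Equalize each property in turn and report the selectivity lost.

Limit your conclusion to excitation, because glutamate imaging cannot rule out an inhibitory mechanism.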